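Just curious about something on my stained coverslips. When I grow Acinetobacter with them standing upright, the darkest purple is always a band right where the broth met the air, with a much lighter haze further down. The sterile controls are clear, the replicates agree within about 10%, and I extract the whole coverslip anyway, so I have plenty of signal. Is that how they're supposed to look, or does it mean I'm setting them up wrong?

Yes, that's how they're supposed to look. Acinetobacter is a strict aerobe and usually builds its heaviest biofilm at the air-liquid interface, with thinner attachment below. With clear sterile controls and replicates within 10%, I wouldn't change your setup.

A few habits will keep it that consistent:

- Keep the broth volume and coverslip angle the same, since they set the band's position and the submerged area.
- Humidify longer incubations, because a falling meniscus smears the band.
- Make sure the rinse, stain and solvent all cover the band, and grip the coverslip above it.

Extracting the whole coverslip suits this uneven growth well. If you ever image them, take fields from the band and the submerged region separately, as they will give very different pictures.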